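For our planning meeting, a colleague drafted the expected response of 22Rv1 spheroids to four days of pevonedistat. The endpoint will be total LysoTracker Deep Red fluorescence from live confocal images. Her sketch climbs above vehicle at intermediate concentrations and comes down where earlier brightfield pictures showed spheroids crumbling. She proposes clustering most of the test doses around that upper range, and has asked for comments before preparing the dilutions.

The draft follows the familiar reasoning that senescent cells have more lysosomes, but that overlooks how much tissue is left to stain. Total fluorescence equals mean intensity multiplied by area. Over four days, arrest lifts the mean only a little, while vehicle spheroids keep growing. Because Deep Red occupies the living outer layers, the total should fall roughly in step with ATP.

She should remove the peak and draw a decline beginning where growth first slows. Its midpoint may lie severalfold below the doses that activate caspases or break spheroids apart, so her proposed series could miss much of the response.

I recommend threefold dilutions reaching at least a hundredfold below the crumbling dose. She should normalize totals to vehicle and fit a falling sigmoid, allowing a second downward step if arrest and killing separate. Mean intensity belongs on its own plot. As few lines have been characterized this way, she should finish by assaying ATP in the imaged wells, expecting the EC50 values to agree within roughly twofold.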